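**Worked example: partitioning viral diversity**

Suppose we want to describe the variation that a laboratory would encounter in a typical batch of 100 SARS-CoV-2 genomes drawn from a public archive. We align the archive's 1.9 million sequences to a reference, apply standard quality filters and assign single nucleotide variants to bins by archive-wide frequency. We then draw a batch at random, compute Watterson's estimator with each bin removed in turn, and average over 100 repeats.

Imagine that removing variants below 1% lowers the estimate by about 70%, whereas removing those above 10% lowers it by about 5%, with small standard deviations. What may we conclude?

Consider a single variant on its way through the analysis. It arises in an infection, is sequenced, passes the filters and receives a bin label that never changes. It then either enters a batch or misses it. At 0.01% frequency it appears in about 1% of batches, at 1% in about 63%, and above 10% almost always. Once present, it counts as one segregating site whether one genome carries it or fifty.

Most rare variants thus miss any given batch, and their share would grow in larger batches despite Watterson's sample-size correction. That would undermine a claim about the whole archive. Here, however, the target is a batch of 100, so the variant faces exactly the sampling of interest. The denominator is also unchanged by removing a bin, so the percentage drops translate into shares of variable sites, apart from minor overlap at multiallelic positions.

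A variant could instead have been born as a sequencing error. Yet a batch plausibly holds several hundred rare variants, or roughly a few per genome. Errors would need to approach that rate to overturn the ranking, whereas filtered consensus genomes probably average below one each.

The straightforward conclusion holds. In a typical random batch of 100 from this archive, about 70% of variable sites come from variants below 1% archive-wide, about 5% from those above 10%, and roughly 25% from those between. These shares describe variable sites at this batch size, rather than pairwise differences, to which common variants contribute much more.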